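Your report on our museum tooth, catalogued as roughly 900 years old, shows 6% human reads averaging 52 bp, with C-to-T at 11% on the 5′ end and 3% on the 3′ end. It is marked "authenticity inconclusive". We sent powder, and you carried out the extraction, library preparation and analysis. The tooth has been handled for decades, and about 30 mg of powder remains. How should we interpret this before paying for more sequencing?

Please hold off on more sequencing until we have rechecked the existing data. The short fragments and 11% damage suggest that some human DNA is old, but they don't establish how much comes from handling.

The lower 3′ figure needs explaining, because contamination should dilute both ends similarly. We should first confirm the library method. In double-stranded libraries, 3′ damage appears as G-to-A, so we may have reported the wrong measure, and G-to-A near 11% would resolve it. In single-stranded libraries, C-to-T is expected at both ends, so we would check adaptor trimming and read merging, then any enzyme treatment. The enzyme UDG, sometimes used against adaptor dimers, also removes damaged bases, and in topoisomerase-based preparations it can erase the 3′ signal while sparing the 5′. If we used it, we should test this by remaking a library from any leftover extract without it.

We should also estimate mitochondrial contamination, if coverage allows, and test whether damaged reads give the same haplotype and sex as the full set. None of this uses powder.

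If contamination is below about 5% and the library has enough unique molecules, 6% human DNA is worth pursuing, with capture usually more economical for ancestry. If it is higher, analysing only damaged reads may still give sex and maternal lineage. If there are too few reads to tell, a small top-up run would come first.

Please keep the remaining 30 mg sealed, dry and frozen. It is enough for one more extraction, with a brief predigestion or mild bleach wash to reduce contamination.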